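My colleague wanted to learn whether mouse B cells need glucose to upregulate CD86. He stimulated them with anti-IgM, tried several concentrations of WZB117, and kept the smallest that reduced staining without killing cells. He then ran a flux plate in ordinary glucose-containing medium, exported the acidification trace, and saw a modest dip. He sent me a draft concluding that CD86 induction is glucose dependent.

Acidification traces arise largely from acid released during glycolysis, so a modest dip suggests that much of the pathway is still running. It cannot show whether respiration compensated or fell too. Activated primary human CD4+ T cells lose some oxygen consumption at just 1 µM WZB117, whereas their glycolysis stops only at about 100 µM. His gentle dose could likewise be affecting respiration. Not every lab sees this, and he needs to test it in B cells.

I recommended a new plate covering vehicle and 1 to 100 µM, with both rates analyzed. He should start with glutamine and no glucose, take a baseline, and follow the drug for 25 minutes. Any respiratory loss then is independent of glucose import. Adding glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L, will reveal the remaining glycolysis.

He should accept only a concentration that largely removes glycolysis and leaves respiration and viability in the vehicle range. Quite possibly none exists, and his claim would then need glucose removal and add-back.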